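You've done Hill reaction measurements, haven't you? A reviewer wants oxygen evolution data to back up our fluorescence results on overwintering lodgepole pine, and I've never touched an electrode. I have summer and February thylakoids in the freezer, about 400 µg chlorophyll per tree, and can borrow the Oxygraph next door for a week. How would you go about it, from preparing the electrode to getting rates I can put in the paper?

I haven't run any myself, but I'd measure light-saturated PSII activity with a quinone acceptor in nitrogen-purged buffer. Pine thylakoids can consume oxygen in the light despite acceptors, especially after cold acclimation, so assays in air can exaggerate the winter loss. Spend the first day practising on spinach.

Polish the electrode, add 50% saturated KCl, and fit the spacer paper and membrane without bubbles. Calibrate at 20 °C with stirred, air-saturated water (284 µM O₂ at sea level), zero with dithionite, and rinse thoroughly.

Use 1 mL of 50 mM MES at pH 6.5, 0.3 M sucrose, 10 mM NaCl, 5 mM MgCl₂ and 5 mM CaCl₂. Add fresh PPBQ or DCBQ to 0.5 mM and ferricyanide to 1 mM. Thaw samples on ice in darkness, remeasure chlorophyll, and use 20 µg per run, giving up to 20 runs per tree. Bubble nitrogen to zero oxygen, add thylakoids in darkness, and bubble back to zero (about 10 seconds). Seal without bubbles, briefly record dark drift, then illuminate for one minute at about 2,000 µmol photons/m²/s, checking that this saturates. Run triplicates, alternating seasons, plus illuminated blanks and, last, 10 µM DCMU controls.

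Subtract the dark slope from the initial light slope. Multiply nmol/mL/min by 60 and divide by µg Chl/mL to get µmol O₂/mg Chl/h. Report net rates, 60-second yields and that samples were frozen, treating trees as replicates.

Lodgepole may differ from other pines, so test both seasons early with and without purging. Lower traces in air indicate interference. If uptake persists, wash the thylakoids or measure DCPIP reduction at 600 nm instead.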